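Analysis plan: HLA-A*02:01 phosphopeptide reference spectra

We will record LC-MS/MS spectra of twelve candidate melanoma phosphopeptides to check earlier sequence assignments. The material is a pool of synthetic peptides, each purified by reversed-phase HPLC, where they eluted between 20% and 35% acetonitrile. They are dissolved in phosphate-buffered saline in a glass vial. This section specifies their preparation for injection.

We will desalt on C18 as usual. Hydrophilic interaction (HILIC) cleanup is preferable for HLA peptides immunopurified from lysates, where C18 can lose hydrophilic peptides and carry over detergents and polymers that suppress ionization. This pool is synthetic, contains only peptides and salts, and is already known to bind reversed-phase material. It also has no cellular DNA to digest and needs no enrichment or esterification.

We will acidify the pool, load a conditioned tip, wash with 0.1% trifluoroacetic acid, and elute with 50% acetonitrile. After drying, we will redissolve it in 0.1% formic acid.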